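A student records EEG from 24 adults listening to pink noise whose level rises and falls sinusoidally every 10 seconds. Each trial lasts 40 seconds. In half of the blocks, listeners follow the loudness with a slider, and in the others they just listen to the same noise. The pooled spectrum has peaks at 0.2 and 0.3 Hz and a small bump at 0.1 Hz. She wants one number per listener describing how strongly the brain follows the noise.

The slider moves in time with the noise, so activity related to rating repeats on the same schedule as activity related to hearing.

**1. Should she add the three peaks together?**

No. Summing harmonics is common with fast stimulation, but continuously rating such a slow stimulus can add peaks at 0.2 and 0.3 Hz while barely changing the 0.1 Hz fundamental. Her sum could mostly measure the task. She should use the fundamental alone and compare slider and listening blocks at each frequency. A harmonic counts only if it persists in the listening blocks, and it must be estimated from those blocks.

**2. How should she calculate the number?**

She should keep the high-pass cutoff around 0.02 Hz or lower and inspect the waveforms. Each rise in loudness can evoke a transient lasting 0.5 to 2 seconds, and its repetition can imitate a slow oscillation in the spectrum.

She therefore cleans every trial identically. She smooths the trial, s0, with a 0.5-second moving mean to get s1. She applies a 2-second median filter to s1, then a Gaussian filter with a 1-second full width at half maximum, to get s2. She keeps s0 − s1 + s2. The windows can be adapted to her transients but must stay well below 10 seconds.

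Next she Fourier transforms all four cycles of each trial and averages log power across trials to obtain L(f), using a predefined cluster such as Cz and its neighbors with an average reference. The unpadded bins are 0.025 Hz apart, so the score is L(0.1) − [L(0.075) + L(0.125)]/2.

**3. When can she trust it?**

Scores must exceed zero across listeners, and phase coherence, |mean(exp(iφ))| over the trial phases at 0.1 Hz, must exceed a random-phase null. Cleaned responses to slow sound may well fail these checks. She should then report no reliable response, without substituting harmonics. Evidence for this approach is limited, so her own block comparison should also check whether rating affects the fundamental.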